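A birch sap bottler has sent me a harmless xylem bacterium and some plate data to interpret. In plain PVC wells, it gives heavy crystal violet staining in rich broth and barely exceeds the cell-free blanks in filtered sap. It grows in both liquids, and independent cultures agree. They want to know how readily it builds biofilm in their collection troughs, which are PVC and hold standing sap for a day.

Could the surface be misleading me? That happens when bare plastic stands in for a cellulose-rich vessel wall, and then I would try glass coated with carboxymethyl cellulose–dopamine before trusting a weak result in sap. Here the question concerns PVC troughs, so the wells already offer the right material. Coating would make them less representative. I'll subtract each medium's blank, average the independent cultures, and give their spread. My report will say that this isolate forms little biofilm on PVC in sap under the conditions tested.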